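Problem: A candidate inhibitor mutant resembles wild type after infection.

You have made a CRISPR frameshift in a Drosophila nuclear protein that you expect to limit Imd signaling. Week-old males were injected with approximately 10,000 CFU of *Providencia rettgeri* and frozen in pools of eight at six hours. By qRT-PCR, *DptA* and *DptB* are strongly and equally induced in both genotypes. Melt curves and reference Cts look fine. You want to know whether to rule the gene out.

**Likely cause:** Diptericins can completely overlook a lost inhibitor at this dose and time, perhaps because they are fully induced already.

**Remedy:**

1. Reassay the cDNA for *Attacin D*, which is Imd-specific here and can rise further. Let it decide the result.
2. Normalize to your reference gene and calculate 2^(−ΔΔCt), using infected wild type as the calibrator. Include unchallenged males of each genotype.
3. Optionally, measure *Defensin*. If both rise, suspect general pathway restraint. If only *Attacin D* rises, suspect repression of Relish-only transcription, which Toll input to *Defensin* can mask.
4. Confirm an increase by rescue or over a deficiency.

**If the result stays negative:** Findings are inconsistent across laboratories, so check that your assay detects excess expression in a *pirk* mutant. If it cannot, reduce the inoculum or choose another transcript.

**If you change the stimulus:** Pathway dependence may change too. Select a transcript whose induction requires *imd* but does not require *spätzle*.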